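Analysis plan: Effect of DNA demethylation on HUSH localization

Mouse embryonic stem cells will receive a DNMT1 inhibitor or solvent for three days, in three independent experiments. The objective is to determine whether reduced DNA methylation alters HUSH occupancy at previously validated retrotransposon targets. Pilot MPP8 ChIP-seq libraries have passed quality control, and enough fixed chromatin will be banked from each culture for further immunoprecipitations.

The primary endpoint will be log2(inhibitor/solvent) of normalized TASOR signal, with TASOR and MPP8 profiled in both arms. MPP8 alone is insufficient because it also binds independently of HUSH, especially at TRIM28-occupied LTRs, and can increase even on validated targets that lose the complex. We will map TRIM28 and report both proteins separately for TRIM28-positive and TRIM28-negative targets, without pooling LTR and LINE-1 elements. Decreased TASOR with increased MPP8 will be scored as HUSH loss with greater independent MPP8 binding. Should TASOR profiling fail, occupancy at TRIM28-positive targets will be declared unresolved.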